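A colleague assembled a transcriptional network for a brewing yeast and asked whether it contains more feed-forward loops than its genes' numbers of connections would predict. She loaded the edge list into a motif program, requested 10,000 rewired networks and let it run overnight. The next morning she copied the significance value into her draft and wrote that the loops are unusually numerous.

One run supports only a candidate motif. Successive rewired networks can resemble each other so closely that a rerun shifts the p-value by orders of magnitude. She should compare null histograms, means, spreads and verdicts from at least four differently seeded runs. Disagreement calls for more switching before and between samples, and if it persists, significance remains unsettled. "Numerous" also needs checking, because many programs test the loops' share of connected three-gene subgraphs. Rewiring alters that denominator, so her claim needs a test of the count itself, with the share reported alongside.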